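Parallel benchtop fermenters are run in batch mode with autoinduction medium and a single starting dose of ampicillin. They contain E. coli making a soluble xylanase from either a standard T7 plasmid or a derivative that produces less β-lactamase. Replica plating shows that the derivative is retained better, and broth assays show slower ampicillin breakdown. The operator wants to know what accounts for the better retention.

1. Do these observations show that prolonged selection is responsible?

They do not. Producing less β-lactamase also lightens the cell's load, which may matter even during heavy xylanase production.

2. What should the operator do next?

She should run both plasmids with and without ampicillin. In each medium, she should subtract the standard plasmid's resistant fraction from the derivative's at matched times during expression.

3. How should she interpret those differences?

A smaller advantage without ampicillin implicates selection. An unchanged advantage is independent of selection, leaving reduced burden as the likely but unproven explanation.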